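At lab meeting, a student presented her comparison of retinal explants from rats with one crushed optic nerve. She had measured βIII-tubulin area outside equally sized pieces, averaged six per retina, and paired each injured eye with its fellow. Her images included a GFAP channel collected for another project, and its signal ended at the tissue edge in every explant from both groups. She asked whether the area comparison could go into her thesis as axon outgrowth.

It can go in as it stands. Area overstates axon growth when tubulin-expressing Müller cells and astrocytes spread out from the tissue, as they especially do after ischemia. In that event, one counts only GFAP-negative axons crossing a line at a fixed distance. Here, GFAP stops at the edge in both groups, so the region she measured has no appreciable glial contribution. No recount is needed. She should keep her paired area analysis and present it as a comparison of axon outgrowth from cultured explants.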